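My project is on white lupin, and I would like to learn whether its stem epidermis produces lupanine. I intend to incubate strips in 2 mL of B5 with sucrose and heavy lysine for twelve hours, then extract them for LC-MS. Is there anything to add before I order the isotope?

Test retention first. Narrow-leafed lupin leaf peels lose nearly all their alkaloids within six hours in B5 feeding medium, which could conceal synthesis. Your strips may behave differently.

Freeze half of each strip immediately and incubate half as planned. Measure unlabeled lupanine in both halves, spent medium and a medium blank, relative to starting tissue mass. If content holds, feed strips, though a negative cannot exclude synthesis in attached epidermis. Assay any medium containing product too. If strips are depleted, label intact shoots, then peel and freeze, adapting what works in narrow-leafed lupin leaves.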